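To a psychologist studying feelings of detachment, few things seem more neutral than a nature video. Watched alone in dim light, however, it brings on some detachment itself, possibly through passive immersion. An experimental induction then looks feebler than it is, because the control group has moved too.

Cell biologists have a similar difficulty when they add equal attractant to a collagen droplet and its surrounding fluid to abolish any gradient. Immune cells can still creep outward, perhaps because collagen holds back some attractant. Both controls show a little of the response that they were meant to lack, and subtracting them can hide part of the real effect.

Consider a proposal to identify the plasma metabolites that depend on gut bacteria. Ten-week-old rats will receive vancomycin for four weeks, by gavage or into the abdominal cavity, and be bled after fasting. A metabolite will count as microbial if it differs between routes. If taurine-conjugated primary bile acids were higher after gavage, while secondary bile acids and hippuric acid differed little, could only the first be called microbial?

The abdominal injection stands where the video and the uniform droplet stood, as an exposure presumed to lack the essential ingredient. Any metabolite that it shifts in the same direction as gavage risks being struck off the list. The proposal could thus exclude even secondary bile acids, which bacteria make.

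Which markers are vulnerable has to be learned from rats. Repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid, possibly because some drug reaches the intestine in bile. It does not clearly raise taurine-conjugated primary bile acids, which mark gut exposure more selectively. The imagined result is therefore compatible with disturbed bacteria in both groups.

To interpret it, add a vehicle control for each route and measure each arm's own change on days 7, 14 and 28. Test faeces from both for drug and community composition. If the profiles cluster together and several secondary bile acids fall repeatedly, drop the rule that microbial metabolites must differ between routes.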